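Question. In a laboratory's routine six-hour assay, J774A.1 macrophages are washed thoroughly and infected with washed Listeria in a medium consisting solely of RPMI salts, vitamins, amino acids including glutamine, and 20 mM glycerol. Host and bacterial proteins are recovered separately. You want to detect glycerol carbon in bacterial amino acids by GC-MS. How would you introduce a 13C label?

Model answer. Host labelling might be mistaken for bacterial labelling, but separate recovery allows the two to be compared.

The tracer must travel through a host cell, which raises the possibility that a better-liked nutrient will obstruct its passage. Glucose has this effect on glycerol labelling in infected J774A.1 cells, probably by inhibiting uptake: just 2.5 mM can leave both fractions blank despite healthy cultures. For that to happen, glucose must be present during labelling. This recipe contains neither glucose nor serum, and washing removes the growth medium.

The ordinary method, substituting the labelled compound for the unlabelled one, is therefore right. I would grow the cells as usual, make the assay medium with 20 mM [U-13C3]glycerol, apply it at infection, and harvest at the routine six hours.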